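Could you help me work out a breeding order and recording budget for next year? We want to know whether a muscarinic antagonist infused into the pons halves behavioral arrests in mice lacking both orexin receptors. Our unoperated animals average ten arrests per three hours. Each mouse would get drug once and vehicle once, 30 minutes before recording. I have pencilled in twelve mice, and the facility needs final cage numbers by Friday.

Book a pilot now and make the main order conditional on it. Pontine cannulation plus vehicle infusion can remove about 95% of arrests, leaving your antagonist almost nothing to suppress. That estimate rests on limited evidence, but it could change your budget many times over.

1. Assume 0.5 arrests per vehicle session, which is 5% of your baseline. Also cost the project at 0.2 and 1.0. Expect half or more of the sessions to be empty. Do not borrow intraperitoneal saline counts, which stay near baseline.

2. Record pilot animals before surgery, after recovery without infusion, and after vehicle. This separates the implant's contribution from the infusion's and gives you a measured rate to budget from.

3. Calculate n = 7.85 × [1/m + 1/(Rm)] / (ln R)² for a crossover with 80% power at a two-sided 5% level. Here m is each mouse's expected vehicle count summed over sessions, and R is the rate ratio, 0.5 for you. Your baseline suggests five mice. At m = 0.5 you need about 100, and the other scenarios require about 250 and 50. Session variability adds more, so confirm by negative binomial simulation from the pilot.

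4. Try to raise the vehicle rate before breeding on that scale. Longer recovery, habituation, remote infusion and palatable food are all unproven but worth piloting. Do not count on a running wheel.

5. Reserve enough recording time for every implanted mouse to receive both treatments in random order, four or five days apart.

6. Allow scoring time for wheel running and inactivity, to catch general behavioral changes, and report preoperative counts alongside the drug comparison. Analyze duration separately from frequency. A mean of N durations has a relative standard error near 1/√N, so a few control arrests cannot show that duration is unchanged.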